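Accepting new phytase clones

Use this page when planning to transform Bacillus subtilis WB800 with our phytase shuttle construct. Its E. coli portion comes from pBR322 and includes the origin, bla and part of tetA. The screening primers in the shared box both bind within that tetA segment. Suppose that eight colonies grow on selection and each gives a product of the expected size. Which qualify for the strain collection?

Ordinarily, resistance plus a band would qualify all eight, but this band may come from the host. WB800N carries chromosomal bla, the ColE1 origin and much of tetA, and its parent WB800 very likely does too.

1. Amplify from untransformed WB800, and retire any primers that give a product, because they cannot prove transformation.
2. Rescreen with construct-specific phytase primers that leave the host blank. This establishes the gene's presence, but not its location.
3. Treat cells from several positives with 1 mg/ml lysozyme in resuspension buffer for 30 minutes at 37 °C, then miniprep them. Lysozyme weakens the wall so that plasmid can be recovered.
4. Run uncut and digested DNA alongside the original construct. This step matters most, because recombination through shared sequence may leave resistant cells without free plasmid.
5. If many clones lack or lose the plasmid, try KO7A first, since it has no known vector remnants.
6. Deposit a productive clone only when its gel shows free plasmid and every predicted fragment.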